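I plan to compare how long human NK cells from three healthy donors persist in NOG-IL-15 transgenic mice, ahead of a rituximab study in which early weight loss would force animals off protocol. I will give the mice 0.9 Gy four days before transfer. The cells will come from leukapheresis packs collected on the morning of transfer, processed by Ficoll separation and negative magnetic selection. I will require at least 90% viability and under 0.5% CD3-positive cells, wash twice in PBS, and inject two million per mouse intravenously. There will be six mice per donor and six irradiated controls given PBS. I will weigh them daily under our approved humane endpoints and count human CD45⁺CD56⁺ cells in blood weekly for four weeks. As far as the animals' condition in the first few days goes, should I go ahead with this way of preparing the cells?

Irradiation is the likeliest source of an early dip in weight. NOG mice carry the scid repair defect and tolerate radiation poorly, but 0.9 Gy is well below the roughly 2 to 2.5 Gy commonly used to condition them. I expect any dip to be mild. The four-day gap allows some recovery, and the irradiated PBS group will show what remains independently of the cells.

For the injection itself, the immediate danger would be clumps or debris lodging in the lungs. That grows with cell number, activation and cell death. Two million is a modest intravenous load, and these will be small, resting cells, collected that morning and at least 90% viable. There is no thaw to bring DMSO or a wave of dying cells, and no culture to bring feeder cells or added cytokines. Negative selection leaves the NK cells largely free of antibodies and beads, while separation and two washes should remove nearly all the donor plasma and citrate.

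Contaminating T cells could cause graft-versus-host disease, but my limit allows fewer than 10,000 per mouse. They would need weeks of expansion to do harm, so they are not a plausible cause of weight loss in the first few days.

I also wondered whether the host's IL-15 could turn a tolerable inoculum into an inflammatory one. It should support survival and gradual expansion, with any burden from accumulating cells arriving later. I wouldn't expect an abrupt cytokine release from unstimulated NK cells, particularly with no rituximab-coated targets present in this experiment. Daily weights across three donors should reveal an unexpected reaction to any one preparation.

I am fairly confident that this preparation will be well tolerated over the first few days, and I see nothing in it that needs changing. I will go ahead as planned.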